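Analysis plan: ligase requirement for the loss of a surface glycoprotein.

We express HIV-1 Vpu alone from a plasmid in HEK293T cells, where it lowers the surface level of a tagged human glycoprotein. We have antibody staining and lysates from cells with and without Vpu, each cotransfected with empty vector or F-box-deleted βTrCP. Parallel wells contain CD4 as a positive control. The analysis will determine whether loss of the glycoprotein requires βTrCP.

The endpoint is R, the surface signal without Vpu divided by the signal with Vpu, calculated within each treatment and line.

Failed rescue by the deletion construct will be scored as inconclusive, whatever the dose and even if CD4 recovers. Limited evidence shows that this reagent can miss a truly dependent target. Rescue by both MLN4924 and dominant-negative Cullin1 will implicate an SCF ligase.

The deciding experiment will be CRISPR knockout of both βTrCP paralogs, verified at every allele, followed by separate stable add-backs. A requirement means that R approaches one and then recovers. We expect βTrCP2 to matter most, since Vpu mainly uses it to degrade CD4 and tetherin.

Every line will also receive Vpu's ligase-binding serine mutant, which should match wild type in the knockout. Because this mutant can also lose AP-1/AP-2 binding, we will test whether direct clathrin linkage closes any remaining gap.

We will titrate the glycoprotein, measure total protein, and include an insensitive target. Other ligases will be pursued if downregulation persists in the verified knockout while CD4 is rescued.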